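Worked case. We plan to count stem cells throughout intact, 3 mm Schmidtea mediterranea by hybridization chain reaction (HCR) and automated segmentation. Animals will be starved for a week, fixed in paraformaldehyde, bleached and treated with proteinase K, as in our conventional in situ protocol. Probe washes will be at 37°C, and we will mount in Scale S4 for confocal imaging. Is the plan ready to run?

The count depends on reagents applied from outside acting equally well throughout a solid specimen. Wherever material shields a target, the shielded portion responds weakly and seems scarcer than it is. In sputum RNA preparations, for example, bacterial DNA escapes a removal column, probably because tough bacteria stay shut in a buffer intended for human cells. Breaking them first lets the column work.

Here the likely shield is the fixed tissue itself. Proteinase K helps labeling reach the interior but barely brightens each cell, so segmentation may miss faint cells and return too low a count.

The plan needs three changes. Replace the digestion with DEEP-Clear S1 for 30 minutes at 37°C, after bleaching. Although designed to remove pigment, it markedly improves both deep labeling and cell brightness, possibly by loosening tissue, and proteinase K adds nothing to it. Next, wash out probes four times for 30 minutes at about 23°C, which roughly triples the signal. Include irradiated, stem-cell-depleted animals to check specificity. Finally, mount in ProLong Glass, because Scale S4 abolishes HCR fluorescence. Before trusting the totals, compare automated and manual counts in single deep planes.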